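When does a stronger signal mean more of what I care about? I've been reading about yeast nuclei stained for RPA, a protein marking trimmed DNA ends. It also forms unexplained clumps, even where trimming is impossible, so adding up all the fluorescence should exaggerate trimming.

Then there are dye-labelled virus-like particles, where a minority of stray cell vesicles can hold almost all the colour. Imaging particles individually exposes this. In both cases, I would have to sort the objects before trusting their sum.

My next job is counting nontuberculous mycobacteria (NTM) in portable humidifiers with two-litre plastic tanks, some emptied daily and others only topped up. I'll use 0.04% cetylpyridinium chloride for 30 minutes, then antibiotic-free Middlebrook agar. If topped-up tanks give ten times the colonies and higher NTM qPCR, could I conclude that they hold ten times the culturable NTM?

I'd be summing unsorted objects too, and every unrelated survivor would raise the answer. Those colonies are my clumps and vesicles. Old water probably supplies more, so I could overstate the benefit of emptying.

I can only suspect this for humidifiers. At stagnant taps with heavy background, though, the method can deliver under 10% confirmed NTM, compared with at least 75% at cleaner ones. Higher qPCR wouldn't validate my colonies, since NTM and competitors can increase together.

I'll use heterotrophic plate counts as my warning, watching for thousands per millilitre. Unlike the microscopists, I can't sort by looking, so I'll identify at least 10% of colonies, randomly picked, by MALDI-TOF. Each tank's count gets multiplied by its own NTM fraction before I calculate any ratio.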